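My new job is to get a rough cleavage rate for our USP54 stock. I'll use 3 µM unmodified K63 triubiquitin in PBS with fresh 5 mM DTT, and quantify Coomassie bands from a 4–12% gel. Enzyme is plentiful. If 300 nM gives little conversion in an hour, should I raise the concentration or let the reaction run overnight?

Oxidation of the catalytic cysteine is what most people would query, but fresh DTT covers that over a short assay.

Adding enzyme to rescue a slow reaction does make me pause, because it can mask interference from whatever is used to follow the reaction. That happens with FlAsH-labeled chains: the dye impairs USP54, and the answer there is to switch to TAMRA on a single proximal cysteine. For that trouble to arise, though, a label has to meet active enzyme. My chains carry none, and Coomassie arrives only after electrophoresis. Plain chains are adequate for a rough rate, and nobody needs to know which bond goes first.

I'll raise the enzyme, which avoids relying on its overnight stability. I'll try 1 µM, sample between 1 and 60 minutes, fit the remaining trimer to an exponential, and report the apparent rate with the concentration used.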